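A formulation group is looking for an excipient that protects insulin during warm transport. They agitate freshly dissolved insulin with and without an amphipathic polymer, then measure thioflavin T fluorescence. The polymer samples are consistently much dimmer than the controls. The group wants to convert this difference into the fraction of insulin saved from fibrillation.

Start with how the light is produced. After blank subtraction, fluorescence is roughly F = k × a × M, where M is fibril mass, a is the fraction of dye sites accessible, and k is the signal per unit of fully accessible fibril. Even with k constant,

F(polymer) / F(control) = [a(polymer) / a(control)] × [M(polymer) / M(control)].

One measured ratio cannot determine two unknown ratios, however many replicates are run. Aβ42 monomer in non-ionic amphipol can form abundant fibrils with little signal, possibly through coating. Whether insulin does likewise must be checked.

The group therefore needs an observation independent of a. Once the control has fibrillated, they should image both samples at the same time point by negative-stain electron microscopy, comparing several fields and including polymer alone. Abundant fibrils in the dim sample mean under-reporting, while their absence supports suppression.

Because images are qualitative, the number must come from mass balance. Total protein equals soluble plus pelleted protein, so after centrifugation the sedimented fraction is 1 − (supernatant concentration / total concentration). Until then, they have shown only reduced fluorescence.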